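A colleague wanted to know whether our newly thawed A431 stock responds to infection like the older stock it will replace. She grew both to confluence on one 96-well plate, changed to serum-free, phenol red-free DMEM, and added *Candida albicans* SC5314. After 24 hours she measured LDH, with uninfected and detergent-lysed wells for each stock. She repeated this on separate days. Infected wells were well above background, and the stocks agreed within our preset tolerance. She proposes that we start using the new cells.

Her approach is sound, and the medium can stay as it is.

Serum-free DMEM becomes a problem when the aim is to compare clinical vaginal isolates. Damage requires hyphae and the candidalysin they secrete, and most of those isolates filament poorly in DMEM. They can then look harmless even though the positive control works, so they should be assayed in serum-free, phenol red-free RPMI-1640. Here the only fungus is SC5314, the reference strain, which filaments readily and damages A431 cells in DMEM. What varies in her experiment is the cell stock.

She can finish the job in the ordinary way.

1. Confirm from her records that both stocks were equally confluent and received the same volume of the same yeast suspension.
2. Check that the uninfected monolayers stayed healthy, and that all readings, including those from lysed wells, fell within the kit's linear range.
3. Average the replicate wells for each condition within each day.
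4. Calculate percent cytotoxicity as 100 × (infected − uninfected)/(lysed − uninfected). Each stock needs its own controls from the same plate, since the stocks may contain different amounts of LDH.
5. Treat each day as one independent replicate, and record the difference between stocks, with its spread, against the preset tolerance.
6. File the passage numbers, strain, dose and medium with the result, and put the new stock into use.

The record should say that the two stocks respond comparably to SC5314 in DMEM at 24 hours. That answers the question she asked, and repeating the work in another medium is unnecessary.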